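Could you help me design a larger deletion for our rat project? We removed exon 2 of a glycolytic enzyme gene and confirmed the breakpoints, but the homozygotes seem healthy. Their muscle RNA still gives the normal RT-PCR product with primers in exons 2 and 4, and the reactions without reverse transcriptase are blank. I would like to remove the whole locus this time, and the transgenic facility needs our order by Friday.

Hold the order, because your rats may already be null. An expressed retrocopy, a spliced duplicate elsewhere in the genome, could supply that band and would survive the larger deletion too.

First, search rat assemblies for intronless matches to the mRNA and note the distinguishing bases. Then clone the homozygotes' product and sequence several inserts. Confirm with an enzyme that cuts only parental product, including wild-type and pure parental controls. If homozygotes yield only copy sequence and no cut fragments, this band gives no reason to retarget. Check for exon skipping with flanking primers before declaring the line null.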